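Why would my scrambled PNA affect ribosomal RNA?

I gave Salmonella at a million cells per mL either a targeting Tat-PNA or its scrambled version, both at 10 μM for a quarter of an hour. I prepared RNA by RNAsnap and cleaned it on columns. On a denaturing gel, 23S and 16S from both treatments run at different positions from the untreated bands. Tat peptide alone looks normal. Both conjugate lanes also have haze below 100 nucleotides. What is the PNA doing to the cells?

Suspect the lysis first. RNAsnap uses hot formamide, which can displace both rRNA bands after Tat-PNA treatment despite column purification. Free Tat does not reproduce this, so an extraction has to be checked with every intact conjugate you use.

Repeat your four conditions. Hold them in RNAprotect Bacteria for 10 minutes, divide each in two, and pellet (21,000 × g, 20 minutes, 4°C). Put one half through RNAsnap. Incubate the other in 0.5 mg/mL lysozyme in pH 8.0 TE for 5 minutes at room temperature, vortexing three times. Add 3.5 volumes of RLT to that lysate and bring it to 60% ethanol. Use miRNeasy columns for both halves.

Load matching amounts (60–100 ng) on 6% polyacrylamide containing 7 M urea, and stain with SYBR Gold. If lysozyme restores alignment, you had an extraction artifact and should keep using lysozyme. Conjugate sticking to RNA is a possible but untested explanation.

The haze also occurs with KFF and RXR conjugates. Its identity is unknown, and alone it does not prove degradation.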